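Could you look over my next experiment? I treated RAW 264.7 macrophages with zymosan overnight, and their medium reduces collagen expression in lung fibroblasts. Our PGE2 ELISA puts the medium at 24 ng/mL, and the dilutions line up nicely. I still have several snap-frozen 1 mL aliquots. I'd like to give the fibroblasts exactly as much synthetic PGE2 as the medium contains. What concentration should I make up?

Have your frozen aliquots measured by liquid chromatography with tandem mass spectrometry (LC-MS/MS), using a deuterated internal standard, and make up that concentration. Activated macrophages release PGD2, thromboxane and other cyclooxygenase products along with PGE2. An ELISA can read notably high in that mixture, probably because its antibody binds some of them. Those lipids can dilute linearly too, so your tidy dilutions do not settle the matter.

Here is the plan to take to a lipidomics facility.

1. Reserve a matching ELISA aliquot for each sample. Snap-freeze any new supernatant as soon as the cells are removed.
2. Add 2 ng PGE2-d4 to each 1 mL before extracting, so that losses are corrected. Process medium blanks and known PGE2 spikes too.
3. Extract with acidified isopropanol and hexane, again with hexane, and finally with chloroform and methanol. Combine and dry the organic layers, then dissolve the residue in 100 µL methanol.
4. Use a C18 column and negative mode, following m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. Insist on authentic standards showing that PGD2 elutes separately, since it shares the PGE2 transition.
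5. Keep only peaks with a signal-to-noise ratio of five or more and at least seven points across them.
6. Turn the PGE2/PGE2-d4 area ratio into nanograms with a curve from the same run. Divide by the starting volume, then multiply ng/mL by 2.84 to get your dose in nM.

Some labs see this discrepancy and others don't, so divide each ELISA value by its LC-MS/MS partner. Ratios near one would support your kit for zymosan-treated RAW cells, but don't carry a correction over to other cells or stimuli.

If you cannot get instrument time, report 24 ng/mL as immunoreactive prostaglandins. Treat the corresponding 68 nM as a probable upper estimate and titrate down in threefold steps over about a hundredfold range, without calling any dose matched.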